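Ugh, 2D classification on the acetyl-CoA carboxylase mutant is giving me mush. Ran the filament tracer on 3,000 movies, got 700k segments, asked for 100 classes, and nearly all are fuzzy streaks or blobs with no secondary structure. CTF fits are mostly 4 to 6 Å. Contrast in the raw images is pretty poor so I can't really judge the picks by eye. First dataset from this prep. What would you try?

My best bet is that most of those picks aren't filaments, because the tracer readily follows noise in low-contrast images. Thick ice is the likeliest reason for the poor contrast, although 4 to 6 Å CTF fits should still allow recognizable classes. The mutant may also have few filaments to find.

The quickest test is to denoise or low-pass filter (about 20 Å) a few dozen higher-defocus micrographs and overlay the picks. Then follow whichever case matches.

1. If filaments are visible but the picks miss them, hand-pick 1,000 to 2,000 segments, sort them into 10 to 20 classes, and use the best as templates or to train Topaz. Match the tracer diameter to the measured width, and tune the thresholds on about 100 micrographs.

2. If everything remains murky, suspect the ice. Curate by relative ice thickness and CTF fit, then rerun the best few hundred micrographs. Check the buffer too, since even 5% glycerol or sucrose costs contrast.

3. If the picks sit on real filaments, suspect flexibility or classification settings. Try a box of roughly 500 to 600 Å, binned to 3 to 4 Å per pixel. In cryoSPARC, use 40 iterations and a batch size of 400 per class, with force max over poses/shifts turned off. Look for domain shapes first, then re-extract good classes with less binning to see secondary structure. Shorten the box if only the centers sharpen.

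4. If you see only blobs or clumps, the mutant may not polymerize, or may fall apart on freezing, even if its native gel looks normal. Start here if the mutation is at a filament interface, especially if it also lowers the melting temperature. Try blob picking for free dimers, with a box 1.5 to 2 times their longest axis and no helical symmetry. Compare the mutant with wild type by negative stain at matched concentrations, with and without about 10 mM citrate. Filaments in stain but not ice point to freezing, so try a higher concentration or a thin carbon or graphene oxide support.

If both hand-picked segments and blob picks from your best ice still give mush, stop processing and make thinner grids from freshly gel-filtered, glycerol-free protein, confirming by stain whether you have filaments or dimers before you collect again.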